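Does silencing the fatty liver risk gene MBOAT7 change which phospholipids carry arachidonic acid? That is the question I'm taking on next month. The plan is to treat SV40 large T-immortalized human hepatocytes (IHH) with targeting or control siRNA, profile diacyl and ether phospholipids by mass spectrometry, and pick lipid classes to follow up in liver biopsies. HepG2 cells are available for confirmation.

I need baseline plasmalogens in both lines, measured against control fibroblasts. Otherwise "no change" might mean there was hardly anything to change. IHH can lack the import receptor PEX7 and be markedly short of plasmalogens despite punctate catalase and normal β-oxidation. That's certain only for one IHH-A5 stock, so I'll stain ours for thiolase and catalase, with diffuse thiolase alone signaling the defect. HepG2 can be nearly empty of plasmalogens too, so agreement wouldn't reassure me. If our IHH stock fails either check, I'll take the ether lipid question to fibroblasts.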